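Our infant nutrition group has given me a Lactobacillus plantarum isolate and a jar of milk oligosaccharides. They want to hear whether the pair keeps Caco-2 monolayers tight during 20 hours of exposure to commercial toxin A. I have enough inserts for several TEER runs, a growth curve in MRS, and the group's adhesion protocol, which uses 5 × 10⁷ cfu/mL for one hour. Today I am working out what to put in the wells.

A dose chosen for one hour of adhesion has no claim on an overnight experiment. Given oligosaccharides they can use, a few lactobacilli become a dense culture by morning. Starting above 10⁷ cfu/mL can erase the pair's benefit and make a useful isolate look worthless.

My first guess is therefore 10⁵. That figure has thin support and comes from other lactobacilli on T84 cells, so I must find this isolate's own curve. I'll wash off the MRS, which is protective itself, and prepare every decade from 10³ through 10⁸. Each goes on with and without a barely protective amount of oligosaccharide, two hours ahead of toxin.

For each insert I'll take final over initial TEER, then scale it so that toxin alone is 0 and toxin with 20% MRS is 100. Subtracting the bacteria-only and oligosaccharide-only scores from the combined score gives the synergy. I'll repeat the best dose, extending the series if it falls at an end.

I cannot shorten this by screening without toxin, where excessive doses can appear harmless, or by discarding acidic wells, since pH 5 is compatible with protection.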